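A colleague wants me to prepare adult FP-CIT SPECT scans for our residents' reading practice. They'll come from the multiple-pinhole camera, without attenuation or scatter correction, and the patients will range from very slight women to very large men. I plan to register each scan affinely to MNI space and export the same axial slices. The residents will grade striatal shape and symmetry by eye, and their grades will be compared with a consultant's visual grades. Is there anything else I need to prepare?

The usual next step with scans like these is to average a fixed number of hottest putamen voxels, and its flaw is that smaller heads come out with higher binding ratios. With this camera and this range of patients, I would deal with that by multiplying the count by DET^0.6, DET being the determinant of the native-to-template affine, and then deriving a new cutoff.

That step never happens in this job, though. The residents will look at pictures, and the answer key is another person's reading of the pictures. Nobody will rank voxels, calculate a ratio or compare a number with a normal limit. The correction changes only how many voxels enter an average, so it wouldn't alter a single pixel of what they see.

What I need from the registration is a consistent orientation and comparable slice levels, and the ordinary affine gives me both. I'll normalize the scans as planned, export the slices with our standard display settings, and send the set to the consultant for grading.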